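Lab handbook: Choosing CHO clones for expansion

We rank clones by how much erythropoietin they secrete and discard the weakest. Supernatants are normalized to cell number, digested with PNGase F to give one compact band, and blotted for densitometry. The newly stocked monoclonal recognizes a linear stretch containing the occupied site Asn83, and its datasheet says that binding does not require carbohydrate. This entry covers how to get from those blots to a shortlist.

1. Discard nothing on this signal yet, because good producers could look blank. PNGase F turns Asn83 into aspartate, which may defeat even a carbohydrate-independent antibody.
2. Blot equal amounts of untreated, EndoH-treated and PNGase F-treated standard, since evidence for this failure is limited. EndoH preserves the asparagine and may preserve binding.
3. Confirm recovery by total-protein staining and a duplicate polyclonal blot, which separate missing protein from lost recognition.
4. If only the monoclonal signal fades, rank clones with the polyclonal, so that intensity reflects secretion.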